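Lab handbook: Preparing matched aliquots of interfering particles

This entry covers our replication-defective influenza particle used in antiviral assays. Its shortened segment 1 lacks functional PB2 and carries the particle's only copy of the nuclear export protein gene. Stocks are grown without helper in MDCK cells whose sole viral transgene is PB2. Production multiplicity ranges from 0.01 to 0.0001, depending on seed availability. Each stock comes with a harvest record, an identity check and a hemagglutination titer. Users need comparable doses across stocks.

A plaque count reports only those parts of a genome that a particle needs in order to grow on the assay cells. If the cells provide everything an interfering segment would contribute, that segment can go missing unnoticed. Very low production multiplicity then probably lets particles without it accumulate, leaving a stock with a normal titer and poor activity.

Our shortened segment, however, is the only source of nuclear export protein, which is essential and which the cells do not make. A particle that lacks the segment cannot propagate alone or found a plaque. Ordinary matching by plaque titer is therefore appropriate, and no extra multiplicity screen or segment ratio is needed to guard against this kind of loss.

1. Confirm from the record that the stock passed its identity check and was collected near peak titer. Material left in culture past the peak loses activity.
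2. Thaw one aliquot of each stock and prepare tenfold serial dilutions. Handle all stocks alike so that thawing losses do not bias the comparison.
3. Plate the dilutions in triplicate on the PB2 cells, in a single session. Plaque assays can vary by 40–50%, so one well is a weak basis for dosing.
4. Count wells with clearly separated plaques. Calculate the titer as mean plaques / (dilution × volume plated in mL), writing the dilution as a fraction. Crowded wells undercount because plaques merge.
5. Divide the required plaque-forming units by that titer to obtain the dose volume, and bring all doses to the same final volume with medium. Keep hemagglutination as a supporting figure, because it also detects inactive particles.
6. Run the antiviral experiment with its usual untreated and uninfected controls, which show that the challenge and the cells behaved normally.

Review this entry if the construct or cell line changes. Cells that also supplied nuclear export protein would remove the requirement for the segment.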